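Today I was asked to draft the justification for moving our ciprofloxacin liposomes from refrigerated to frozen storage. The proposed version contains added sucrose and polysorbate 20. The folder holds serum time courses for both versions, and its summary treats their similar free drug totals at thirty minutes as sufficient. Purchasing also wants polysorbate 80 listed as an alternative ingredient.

What catches my eye is that a thawed sample matches a refrigerated one at all. Freezing should crystallize the internal ciprofloxacin and slow its escape by something like half. Polysorbate 20 could be hiding that by spilling drug during freeze-thaw, giving the same total through a different profile.

I need the time-zero readings. For each version I will tabulate initial percent free drug, R0, beside 100 × (R30 − R0)/(100 − R0), using the thirty-minute total as R30. If the frozen version starts higher and then releases less, I cannot call them equivalent.

The halving is only a thinly supported guide, so I will also request a frozen control without surfactant. Its percentage release, F(t), lets me predict R0 + (1 − R0/100) × F(t). If our curve follows that, the surfactant has just added a burst.

I will leave polysorbate 80 out. It can agglomerate these liposomes even with sucrose. Any alternative must first be test-frozen and remain free of deposits and growing turbidity for thirty minutes after thawing.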